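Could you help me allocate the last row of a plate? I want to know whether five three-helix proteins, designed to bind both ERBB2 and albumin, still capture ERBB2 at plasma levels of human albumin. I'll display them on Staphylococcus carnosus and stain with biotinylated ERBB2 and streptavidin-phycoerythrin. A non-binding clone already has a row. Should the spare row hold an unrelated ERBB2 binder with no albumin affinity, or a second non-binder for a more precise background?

A quick analysis with two negative controls could report that albumin improves your proteins' affinity, or pass a partly competed clone as unaffected. In this assay, concentrated albumin raises the signal of proteins that keep binding ERBB2, even unrelated ones that recognize different epitopes. Non-binders remain at background, so measuring them more precisely will neither reveal nor remove the rise. Give the row to the unrelated binder.

1. Prepare an albumin series in matched buffer from 0 to 600 µM, including 300 µM. Keep biotinylated ERBB2 constant, for example at 10 nM.

2. Take all five candidates, the non-binder and the unrelated binder, which is your reference, through every concentration. Use the same incubations, washes and cytometer settings throughout.

3. Plot the two controls before anything else. If the reference climbs and the non-binder stays put, your no-competition baseline slopes upward. If both climb, investigate nonspecific staining. If the reference drops, look for interference with ERBB2 or detection. If neither moves, a flat baseline is reasonable.

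4. Lay each candidate's curve over the reference curve. A candidate that loses signal while the reference holds or gains is probably experiencing competition. Look carefully at a level candidate beside a climbing reference too, since the rise could be masking a partial loss.

5. Keep the curves separate in your figure. Two binders need not brighten by the same factor, so dividing one by the other does not give a corrected binding value.

6. Describe candidates that climb with the reference as retaining ERBB2 binding, without ruling out weak competition. Any statement that affinity has changed needs an independent measurement, such as surface plasmon resonance.

If space gets tighter, drop an intermediate albumin concentration for all clones, and keep the reference at every concentration that remains.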